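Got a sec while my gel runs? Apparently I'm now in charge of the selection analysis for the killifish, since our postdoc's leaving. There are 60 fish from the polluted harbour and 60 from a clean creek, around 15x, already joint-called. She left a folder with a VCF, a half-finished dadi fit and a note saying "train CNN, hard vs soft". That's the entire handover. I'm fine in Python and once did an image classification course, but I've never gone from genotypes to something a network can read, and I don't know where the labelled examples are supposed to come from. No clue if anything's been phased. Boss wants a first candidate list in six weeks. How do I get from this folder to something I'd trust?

The labelled examples come from simulations, which is what the dadi fit is for. I'd use diploS/HIC, which turns unphased genotypes into small images of summary statistics along the chromosome and trains the CNN for you. Build a conventional scan first, though, so you have a list whatever happens.

Before the postdoc goes, get the BAM locations, reference version, filters, callable-site mask and dadi scripts. Ask whether rare variants were removed, as that distorts the fit. Genotypes written 0|1 suggest phasing, but you can manage without it.

In week one, check missingness, relatedness and PCA, then scan FST, harbour-to-creek diversity and Tajima's D in windows of about 5 to 10 kb. If these are Atlantic killifish, AIP and the AHR genes are good sanity checks, being known targets at polluted sites.

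In week two, finish a simple dadi model, allowing a harbour bottleneck, and run the diploS/HIC example end to end. Check that neutral simulations resemble your real diversity, frequency spectrum and LD. This matters most, because an unmodelled bottleneck can look like selection.

Spend weeks three and four simulating with discoal and training. Start with 2,000 examples each of hard, soft, linked-hard, linked-soft and neutral, using 120 chromosomes and 110 kb regions split into 11 subwindows. Go wider if your FST peaks would fill that. Vary recombination and selection strength, include recent and incomplete sweeps (final frequencies 0.20 to 0.99) in both sweep and linked classes, and apply your real mask. Time a small batch first.

In week five, test on fresh simulations, including a harsher bottleneck, then scan both populations, each with a model trained on its own history. Incomplete sweeps can resemble the flanks of completed ones and get called linked. This varies between setups, so test them separately, and if it happens, keep strong FST peaks with only linked calls on your list. That leaves week six for merging calls and checking the top regions for odd depth.

I'd trust regions that are called in the harbour alone, stand out in FST and survive retraining. Treat hard versus soft as provisional. If the simulations still don't match by week four, hand over the conventional list, backed by G12, which also takes unphased data.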